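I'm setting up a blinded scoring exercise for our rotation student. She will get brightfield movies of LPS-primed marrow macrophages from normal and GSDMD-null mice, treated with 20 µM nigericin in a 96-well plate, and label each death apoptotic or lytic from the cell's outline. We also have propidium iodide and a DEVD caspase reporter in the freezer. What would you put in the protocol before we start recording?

Record with 5 mM ATP instead. Under nigericin, GSDMD-null cells can swell despite active apoptotic caspases, probably osmotically, so she would undercount apoptosis. Reports differ, so try both triggers on your first plate.

Include both dyes, but have her time them, because pyroptosis also lights up DEVD. Shrinking, fragmenting cells are apoptotic when DEVD precedes propidium iodide by clearly more than it does in wild-type cells. Swollen cells with simultaneous signals are lytic, and the rest are ambiguous. Add an NLRP3-inhibited ATP control, and tell her to disregard temporary blebbing.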